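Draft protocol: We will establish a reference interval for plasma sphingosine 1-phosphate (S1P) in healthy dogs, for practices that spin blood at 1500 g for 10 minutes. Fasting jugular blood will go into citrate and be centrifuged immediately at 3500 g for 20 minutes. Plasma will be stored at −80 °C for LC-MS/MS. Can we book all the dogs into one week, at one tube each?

Comments: Standing time is the usual objection to a crowded schedule, but you specify immediate processing.

My concern is that a severe setting has been adopted with no milder one for comparison. Once a treatment has done its job, intensifying it may mostly feed competing effects. Furnace analysis of fluorine is an example: heating beyond what forms the light-absorbing molecule strengthens an overlapping signal from phosphate and inflates the result.

Here the job is clearing S1P-laden platelets, and the competing effect might be release from crowded red cells. Your interval could sit too high, making some normal patients look low.

In human citrate plasma, at least 2000 g for 20 minutes can raise S1P slightly over a moderate spin that clears platelets. The mechanism is unproven and laboratories' findings are mixed, so in dogs this is only a suspicion. Schedule a pilot before the main week.

1. Split fresh blood from several dogs between your setting and the practices' setting.
2. Count platelets in both plasmas. Anticipate lower S1P from the moderate spin only if it removes them.
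3. Calculate the geometric mean of the paired S1P ratios, with a confidence interval.
4. If many platelets remain, re-spin separated plasma at 15,000 g for 10 minutes, recount, and require that step of the practices too.
5. Then book the remaining dogs, using the preparation that the practices will follow.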